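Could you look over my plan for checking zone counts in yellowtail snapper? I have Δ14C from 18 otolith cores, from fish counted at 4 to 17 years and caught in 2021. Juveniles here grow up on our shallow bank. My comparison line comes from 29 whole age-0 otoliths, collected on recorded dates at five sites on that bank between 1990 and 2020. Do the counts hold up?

A hasty answer that added two years for reference bias would put an error into your ages. That concern arises with a borrowed series, such as a single coral, which can sit above what local fish record and make underestimated ages look correct. Your line comes from known-age otoliths collected across the nursery and covers all your birth years. It already measures what local fish record, so use it as it stands.

Date each juvenile otolith to the midpoint of its growth, regress Δ14C on date, and calculate 95% prediction intervals. Date each adult core as capture year − zone count + spawning time as a fraction of the year + half the period sampled, in years. Plot the cores against the intervals.

Next, sum their squared residuals from the line, and repeat with every age shifted by one, two and three years in each direction. A minimum at zero supports your counts, whereas a minimum after adding years indicates undercounting. If a neighbouring shift nearly ties, report that a one-year bias remains possible.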